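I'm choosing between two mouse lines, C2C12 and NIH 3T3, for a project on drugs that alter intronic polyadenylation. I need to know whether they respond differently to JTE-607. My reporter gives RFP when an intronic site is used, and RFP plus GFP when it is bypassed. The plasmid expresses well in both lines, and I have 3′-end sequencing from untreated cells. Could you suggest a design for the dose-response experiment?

Most people would transfect the plasmid and add the drug straight away, but that can make two lines seem similarly sensitive when they are not. Both may give convincing dose responses while the gap between them is compressed. Integrating the reporter can bring that gap out.

Place your cassette between piggyBac repeats under doxycycline control, with rtTA and a resistance marker. Prepare a matching control without the intronic site. Deliver each with transposase to establish three separate polyclonal pools per line, then spend about two weeks selecting and diluting out free plasmid.

Induce all pools together with vehicle or 0.1 to 10 µM JTE-607, and measure at around 48 hours. For each dose, subtract the line's control from the median log2(RFP/GFP) of RFP-positive cells. Plot this against log dose, using pools as replicates. The line with greater processing activity should fall more steeply.

Support for this approach is thin and may not extend to your mouse cells. Check that the vehicle scores order the lines as their endogenous intronic sites do.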